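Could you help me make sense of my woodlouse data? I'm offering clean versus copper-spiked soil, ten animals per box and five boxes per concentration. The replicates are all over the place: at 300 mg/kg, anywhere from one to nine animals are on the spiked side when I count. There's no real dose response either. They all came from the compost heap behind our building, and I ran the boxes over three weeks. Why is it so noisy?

Most likely they're huddling. Woodlice aggregate strongly, so ten in a box make something closer to one choice than ten. Independent animals with no preference would give three to seven on a side about 90% of the time. Check any photos or notes, or run five boxes with clean soil on both sides: clumps and equally wild counts would show that the scatter has nothing to do with copper.

I'd tackle the causes in this order:

1. Remove the aggregation by testing animals singly in small pots, 20 to 30 per concentration. Record positions repeatedly over 48 hours and use one proportion per animal.
2. Match moisture by weight, counting the water in the copper solution, because dampness can override the copper. Keep pots dark and alternate their orientation.
3. Run every concentration in each session, with soil aged equally after spiking. Copper availability and animal condition can both drift over three weeks, so plot your existing counts by date.
4. Check the species, as compost heaps often hold several. Use similarly sized adults of one species, acclimated for two weeks.

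For the existing data, use a beta-binomial or quasibinomial model with box as the replicate, and treat a flat response as inconclusive. If single animals show nothing either, add a dose around 1,000 mg/kg to check that the assay can detect avoidance.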